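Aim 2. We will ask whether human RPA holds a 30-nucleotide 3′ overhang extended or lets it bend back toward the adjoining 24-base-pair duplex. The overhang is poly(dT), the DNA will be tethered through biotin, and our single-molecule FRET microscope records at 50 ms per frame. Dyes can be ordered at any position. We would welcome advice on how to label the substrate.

Review. Many readers would worry that the tail folds by itself, but poly(dT) forms neither hairpins nor quadruplexes.

My concern is that the aim asks about approach to a whole region, whereas a dye pair measures the gap between two points. A moving end can come close to one part of a target while remaining far from the marker on another, and a short-range signal then barely changes. If you put the donor on the tip and the acceptor at the junction, as is customary, visits farther along the duplex could register weakly, and you would credit RPA with holding the tail straight. Junction labeling understates the motion of POT1-bound telomeric overhangs. For RPA this is only a suspicion, which needs checking.

Persistently low tip-to-junction FRET cannot exclude looping, so please budget for three substrates. Keep the donor at the tip, and place the acceptor at the junction, about four base pairs inside, and about eight inside. Record bare and RPA-bound baselines for each in the same buffer, then inspect hundreds of individual traces for brief rises. Compare all three positions before describing the complex as extended.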